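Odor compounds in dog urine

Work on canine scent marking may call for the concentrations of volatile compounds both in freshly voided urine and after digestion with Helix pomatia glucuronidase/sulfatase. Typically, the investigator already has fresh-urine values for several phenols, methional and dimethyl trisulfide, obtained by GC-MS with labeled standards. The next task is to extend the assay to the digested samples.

Concentrations in a digest arise from the free odorant plus whatever incubation releases or forms, including material from unknown precursors. A compound with no conjugation site can therefore still increase. In human urine, both sulfur compounds can rise tenfold or more, enough to overrun a calibration centered on fresh values. That evidence is limited and may not transfer to dogs, so first measure treated-to-untreated ratios for every target in several animals. Then set each digest spike to fresh concentration × urine volume × measured ratio, and calibrate fivefold to either side.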